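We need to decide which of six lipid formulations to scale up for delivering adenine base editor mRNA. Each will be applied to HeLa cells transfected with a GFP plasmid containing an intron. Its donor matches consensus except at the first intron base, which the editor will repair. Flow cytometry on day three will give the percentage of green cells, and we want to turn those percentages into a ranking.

This donor carries only one hit, with both flanks intact. Consider how a cell becomes positive. Its fluorescence scales roughly as plasmid copies times productive splicing fraction. Copies are plentiful, and consensus flanks probably sustain U1 pairing, so many unedited cells clear the gate.

Let U and O be the percent positive for unedited and fully edited reporters, and f the fraction of cells effectively converted. Approximately, P = U + f(O − U). With one hit, U may approach O, leaving P almost blind to delivery.

We therefore need U near zero, which takes two hits. Change both donor bases, or one plus a flank (the last exon base or intron positions three to six), so that one edit leaves a tolerated single hit. Then f ≈ P/O, a relative score.

Because this rule rests on one intron, clone several off/on pairs and measure U and O without editor, beside the parent and with a transfection marker. Check that nickase alone stays dark, and sequence for bystander edits. Rank by identically gated P/O, reporting intensity because percentages saturate.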